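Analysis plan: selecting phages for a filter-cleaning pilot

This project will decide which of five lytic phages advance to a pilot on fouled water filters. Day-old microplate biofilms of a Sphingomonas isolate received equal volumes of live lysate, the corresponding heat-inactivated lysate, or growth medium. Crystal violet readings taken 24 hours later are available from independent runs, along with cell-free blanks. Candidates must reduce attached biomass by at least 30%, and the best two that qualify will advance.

Reference group. Eligibility and rank will both be calculated against the medium-only wells. Matched heated lysates will not serve as denominators, because they can increase biofilm and thereby exaggerate removal. A heated lysate that raised biomass by half would give a useless candidate about one-third apparent removal, enough to qualify. Unequal increases among lysates could also reorder the shortlist.

Primary outcome. For every candidate and run, we will obtain blank-corrected means for live lysate (P), heated lysate (H), and medium (U). Reduction will be 100 × (1 − P/U). We will average the run-level values, give confidence intervals, and apply the threshold to that average. Candidates that increase biomass will be flagged.

Heated preparations. Each will be analyzed as its own treatment using 100 × (H/U − 1). Evidence for this effect is inconsistent across laboratories, so the analyst will check how far H/U departs from one for every lysate.

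Secondary outcome. P versus H will indicate whether heating alters a preparation's effect. It does not cleanly isolate infection and will play no part in selection.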